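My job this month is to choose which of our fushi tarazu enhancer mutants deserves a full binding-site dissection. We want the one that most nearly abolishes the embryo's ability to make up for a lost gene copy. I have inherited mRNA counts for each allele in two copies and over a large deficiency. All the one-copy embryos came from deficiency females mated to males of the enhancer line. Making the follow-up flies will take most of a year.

My choice depends on which ratio really sits near one half, and these counts cannot settle that. Only the one-copy embryos had deficiency mothers. Such females lack a copy of many genes, and their eggs can boost even a zygotic transcript. Partial compensation could look complete, and the mutant I want, with none left, could seem to retain some. Using one direction throughout does not make the absolute ratios right.

I will check the deletion for maternally acting genes, then cross each serious candidate and the intact enhancer both ways. The deciding comparison will use deficiency fathers, with mothers of the same genotype as those producing that allele's two-copy controls.

For each direction, I need R, the one-copy mean over the two-copy mean, and the recovered fraction, 2R − 1. I will bootstrap embryos for intervals on the ratios and their difference. Where directions disagree, I will record both and choose using the paternal result.

This bias has little evidence behind it across deficiencies, so ours may be harmless. The crosses will tell me before I order constructs.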